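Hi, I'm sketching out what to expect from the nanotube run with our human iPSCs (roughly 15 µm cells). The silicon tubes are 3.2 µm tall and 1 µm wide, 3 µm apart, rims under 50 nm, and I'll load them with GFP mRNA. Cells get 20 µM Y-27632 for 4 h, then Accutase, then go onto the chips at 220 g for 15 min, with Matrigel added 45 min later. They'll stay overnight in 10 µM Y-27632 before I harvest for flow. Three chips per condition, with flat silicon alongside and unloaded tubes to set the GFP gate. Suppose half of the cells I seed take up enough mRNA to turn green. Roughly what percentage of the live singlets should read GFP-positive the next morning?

Getting from half of the seeded cells to a percentage at the cytometer depends mainly on whether green and non-green cells survive and are recovered equally well. Dissociated iPSCs die readily, and the cells that engage the tubes most closely could be both the best transfected and the most injured. However, a 15 µm cell rests on roughly 10 to 20 tubes at that spacing, so nearly every cell on the array has a similar mechanical encounter. The spin is gentle, small membrane disruptions generally reseal quickly, and Y-27632 before and after seeding covers the main cause of death, including during the short wait for Matrigel. Losses shared by both populations reduce your yield without changing the percentage. Green cells would have to be recovered at half the rate of the others to pull 50% down to 33%, and I see no reason to expect such a strong bias.

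Timing could also matter if the signal faded or was diluted by division. Overnight allows about one division at most, and both daughters inherit mRNA and GFP. The protein matures within an hour or so and ordinary GFP has a half-life of around a day, so the next morning is a good time to read it. Only the dimmest cells might slip below the gate. Even if the green cells grew 20% less than the others, you would still read about 45%.

I'd pencil in about 50% GFP-positive among live singlets, with roughly 40 to 55% being unsurprising. The unloaded tubes are the right control for any autofluorescence caused by the handling, and should read near zero with the gate set on them. Flat silicon should show few positives even if exposed to mRNA, since naked mRNA enters these cells poorly.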